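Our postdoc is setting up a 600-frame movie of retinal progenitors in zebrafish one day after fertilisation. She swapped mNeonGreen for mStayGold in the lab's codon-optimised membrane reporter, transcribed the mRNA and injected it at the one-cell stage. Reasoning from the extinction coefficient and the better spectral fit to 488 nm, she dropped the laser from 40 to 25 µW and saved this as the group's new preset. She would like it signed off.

She chose the right protein, but the preset should return to 40 µW. Under these conditions mStayGold is only about as bright as mNeonGreen, while mBaoJin is dimmer and StayGold-E138D needs roughly double power. Spectra cannot tell her how much working protein an embryo holds. Her movie will benefit through slower bleaching. Before changing the preset, she should image both reporters at identical settings with co-injected, equally tagged mScarlet3, and compare background-subtracted green/red ratios across embryos. She should divide 40 µW by the mStayGold-to-mNeonGreen quotient, or leave it alone if they are indistinguishable.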